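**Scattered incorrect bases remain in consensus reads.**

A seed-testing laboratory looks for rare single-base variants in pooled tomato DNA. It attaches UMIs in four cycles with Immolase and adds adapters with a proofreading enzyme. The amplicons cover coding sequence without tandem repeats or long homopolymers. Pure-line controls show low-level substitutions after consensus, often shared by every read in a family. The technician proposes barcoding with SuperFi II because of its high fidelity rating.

**Likely cause.** Immolase does not proofread. A wrong base introduced while the UMI is being attached can pass to every member of that family, so consensus cannot remove it.

**What to consider.** Choosing by fidelity is unreliable when the targets are short tandem repeats. Strands slip on those templates, and barcoding enzymes with similar specifications can differ about twofold in the resulting stutter. These tomato amplicons have no such repeats, and the observed errors are substitutions, which are what fidelity predicts. There is no reason to screen enzymes for stutter or to avoid SuperFi II because of its behavior on repeats.

**Remedy.** Make the proposed change, using the buffer supplied for SuperFi II and keeping the adapter reaction as it is. Rerun the pure-line DNA and a pool with a known variant. Confirm that enough reads map to the targets, then divide incorrect consensus calls by consensus depth at each position. If the background falls and the known variant is recovered, set the detection limit in the usual way and resume testing.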